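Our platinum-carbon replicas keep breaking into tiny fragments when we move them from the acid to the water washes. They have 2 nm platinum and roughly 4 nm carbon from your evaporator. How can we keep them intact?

The likeliest cause is the jump in surface tension between acid and water, which creates currents that tear the film. Make the change gradual. Assuming you're using about 5% hydrofluoric acid, pass through roughly 2.5%, 1% and 0.5% before water. A trace of Photo-Flo in the washes also helps, but test it on a spare piece, since too much can break or sink replicas. Use plastic dishes in the hood, with full HF protection and calcium gluconate gel at hand.

Next, consider the carbon. Your 2 nm of platinum is fine, but 4 nm of backing is on the thin side, and I can't verify what the evaporator actually deposited. Try 8 to 10 nm, applied from overhead with rotation, under good vacuum and without sparking. It costs little contrast.

Handling is the other possibility. Score the replica into 2 to 3 mm squares before floating, let them detach unaided, and carry each in a platinum loop wider than the piece.

Watch when they break. Spinning and shattering on touching water points to surface tension, while tearing during lifting suggests weak carbon or handling. If they still fragment, leave them in one dish, slowly exchange the liquid beneath them for water, and collect them on Formvar-coated grids.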